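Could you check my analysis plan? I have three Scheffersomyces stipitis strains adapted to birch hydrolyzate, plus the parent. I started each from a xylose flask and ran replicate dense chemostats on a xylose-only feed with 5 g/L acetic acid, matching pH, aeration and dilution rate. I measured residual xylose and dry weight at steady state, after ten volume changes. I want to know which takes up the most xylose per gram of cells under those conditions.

A hasty ranking by residual xylose would confuse more cells with faster cells. Calculate q = D × (feed xylose − residual xylose) / biomass concentration, where D is dilution rate, and compare each strain with the parent across replicates.

Starter sugar can reverse rankings in short, dense batches, where glucose-grown cells must induce xylose metabolism under acid stress and xylose-grown cells skip that step. Your cells were sampled after ten volume changes on xylose, and your question concerns that fully induced state. Go ahead without adding glucose-grown starters.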